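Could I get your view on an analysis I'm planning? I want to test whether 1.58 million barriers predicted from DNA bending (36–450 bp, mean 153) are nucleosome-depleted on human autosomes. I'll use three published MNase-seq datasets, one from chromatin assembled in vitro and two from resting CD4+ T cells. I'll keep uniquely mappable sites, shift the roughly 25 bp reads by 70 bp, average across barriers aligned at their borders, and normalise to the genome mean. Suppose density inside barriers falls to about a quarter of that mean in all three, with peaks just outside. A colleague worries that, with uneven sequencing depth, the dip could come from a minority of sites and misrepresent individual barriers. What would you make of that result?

Let's start with your colleague's worry and ask how few sites could produce this dip. Density cannot go below zero, so if barriers would otherwise have average coverage, we need three quarters of them to be completely empty to reach a quarter of the mean. If depleted sites keep some reads, we need even more. A minority could only do it by accounting for at least three quarters of the expected coverage, which would be an extraordinary imbalance across 1.58 million sites in three libraries. Low depth makes single barriers noisy, but it does not bias their average downwards.

Next we should ask whether reads could be missing for technical reasons. Short reads map poorly in repeats, but restricting to uniquely mappable sites handles that, provided we apply the mask at the original read positions and use it for the genome mean too.

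MNase preference deserves more thought, because all three datasets share it. The enzyme favours AT-rich DNA, and barriers are likely to be AT-rich, so some nucleosomes there could be overdigested and lost. To explain the whole dip, however, it would have to remove about three quarters of them relative to the genome average in each preparation. It could plausibly exaggerate the depth, but it is a less likely explanation for the entire pattern, particularly as stiff, A-tract-rich DNA resists wrapping independently of any nuclease. A digested naked-DNA control would help us refine the magnitude.

We should therefore read the result as strong, widespread nucleosome depletion at the predicted barriers, with nucleosomes preferentially positioned at their edges. Its appearance in vitro supports a direct contribution from DNA sequence, and the T-cell data show that it persists in those cells. The roughly fourfold drop describes the average density of recovered nucleosome centres. It does not establish that every barrier is empty, but a small minority cannot reasonably account for it.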